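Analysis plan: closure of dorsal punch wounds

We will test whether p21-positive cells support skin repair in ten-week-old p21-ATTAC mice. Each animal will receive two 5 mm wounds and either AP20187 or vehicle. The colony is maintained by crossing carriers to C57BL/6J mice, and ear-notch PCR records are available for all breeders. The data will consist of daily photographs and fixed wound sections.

The conventional design would treat PCR-positive offspring once senescence has had several days to develop, but this invites a false negative. Our outcrossed carriers are heterozygous, and one copy probably provides too little caspase for a single dose to work. Waiting also misses the cells that matter, which begin translating stored p21 mRNA about 90 minutes after injury.

We will therefore intercross carriers, expecting one quarter homozygotes, and identify these by genomic qPCR as having 2^(−ΔΔCt) near two relative to a known heterozygote. Homozygotes will be randomized to vehicle or one 2 mg/kg dose shortly before wounding. Treated wild types will control for drug effects.

The primary outcome will be wound area divided by day 0 area, averaged within each mouse and compared over days 1–3. A satellite group will provide 24-hour counts of cells containing p21 protein, scored separately in dermis and epidermis so that surviving keratinocytes cannot mask dermal loss.

Because the evidence on copy number is limited and results vary among labs, these counts will govern interpretation. A null without demonstrated depletion will be reported as inconclusive.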